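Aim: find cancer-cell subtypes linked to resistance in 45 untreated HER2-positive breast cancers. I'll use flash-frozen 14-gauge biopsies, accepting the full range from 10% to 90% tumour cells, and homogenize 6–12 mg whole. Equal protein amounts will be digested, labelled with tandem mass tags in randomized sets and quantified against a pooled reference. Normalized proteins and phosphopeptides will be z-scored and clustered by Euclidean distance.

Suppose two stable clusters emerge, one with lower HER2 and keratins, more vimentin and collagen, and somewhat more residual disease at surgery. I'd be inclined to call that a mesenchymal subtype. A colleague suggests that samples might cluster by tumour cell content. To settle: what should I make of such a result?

A whole-biopsy homogenate averages everything in the core, so the question is whether the mixture varies enough to produce this pattern. Tumour content spans ninefold. Even with identical cancer cells, a core with 20% tumour would give roughly a quarter of the HER2 and keratin signal of one with 80%, assuming similar protein per cell. The remainder includes fibroblasts, vessels, immune cells and matrix, which supply vimentin and collagen. Varying tumour content therefore predicts all four marker changes, in exactly the directions seen.

Nothing in the workflow removes this. Equal loading and the pooled reference correct for protein amount and run differences, leaving tissue composition untouched. After z-scoring, hundreds of proteins that track stroma together could easily dominate Euclidean distance, and their phosphopeptides would follow. The clusters would be stable because composition is a strong, reproducible signal.

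The excess residual disease doesn't decide it either. Stroma-rich tumours might respond less well without having a distinct type of cancer cell, and a modest difference among 45 patients could be chance.

Before homogenizing, I should section each core and have tumour content scored on H&E, keeping spare sections. I can then plot cluster membership and the leading principal components against that score, adjust for it, and see whether the split survives among tumour-rich cores. Adjustment will be weak if the clusters barely overlap in tumour content, so microdissecting tumour regions would be better where feasible. Co-staining for keratin, HER2 and vimentin would show whether the carcinoma cells themselves have changed.

My colleague's explanation is the likeliest one. I should describe this as a stroma-rich, probably low-purity cluster, and call it a mesenchymal subtype only if the difference persists at comparable tumour content and is located in the cancer cells.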